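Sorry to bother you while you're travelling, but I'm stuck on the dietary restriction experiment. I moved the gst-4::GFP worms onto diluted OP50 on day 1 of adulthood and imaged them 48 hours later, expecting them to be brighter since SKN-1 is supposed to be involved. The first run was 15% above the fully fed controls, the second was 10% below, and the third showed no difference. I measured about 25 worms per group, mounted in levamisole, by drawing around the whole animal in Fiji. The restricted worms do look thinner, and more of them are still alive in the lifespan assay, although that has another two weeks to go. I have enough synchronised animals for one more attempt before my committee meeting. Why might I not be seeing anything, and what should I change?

My best bet is that there is little whole-animal change to detect, and your three runs are scatter around zero. The classic requirement for SKN-1 in dietary restriction is in the two ASI neurons, whereas your signal comes mostly from intestine, hypodermis and muscle. Thinner worms and better survival so far suggest that the restriction is working.

You could also be missing a response because of timing, or because body size and gut autofluorescence change with feeding. I'd do the following, in order.

1. Reanalyse your existing images. Compare area, background-subtracted mean and integrated intensity, then measure the intestine alone. Thinner worms can give less signal at the same GFP concentration. Choose your main measure before the next run.

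2. Include a positive control. A few hours on about 5 mM sodium arsenite, or overnight on acrylamide at a similar concentration, should brighten fed worms clearly. This is the most useful addition, because it makes a negative result interpretable.

3. Split the animals across 24, 48 and 96 hours, each with fed controls. Aim for 30 per group from three plates, dropping 48 hours if numbers are short. Keep the dilution used in the lifespan assay.

4. Image within ten minutes of mounting, alternating groups at a fixed, unsaturated exposure. Include N2 on both diets, if available, to estimate autofluorescence.

5. Freeze any spare worms for qPCR of gst-4 and gcs-1, which avoids the size problem and gives you a fallback.

If the positive control fails, troubleshoot the strain or imaging. If it works and restriction stays flat, tell your committee that this regimen doesn't detectably induce gst-4::GFP, and show the survival curves as provisional. That leaves SKN-1 involvement open, and the experiment to propose is whether skn-1 mutants lose the lifespan extension, since feeding RNAi works poorly in neurons.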